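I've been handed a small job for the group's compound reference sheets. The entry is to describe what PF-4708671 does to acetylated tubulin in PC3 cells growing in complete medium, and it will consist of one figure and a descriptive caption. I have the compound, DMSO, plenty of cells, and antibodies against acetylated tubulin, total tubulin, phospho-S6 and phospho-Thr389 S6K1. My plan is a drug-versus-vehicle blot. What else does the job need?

I should run the drug-versus-vehicle blot as planned. It measures exactly what the entry is meant to describe.

I do remember when this compound misleads people. In unstressed PC3 cells it pushes S6K1's Thr389 phosphorylation up and tubulin acetylation down, whereas sulforaphane stress in mouse fibroblasts pushes Thr389 phosphorylation down and acetylation up. Both reduce phospho-S6, which makes them easy to mistake for equivalents. Had I been asked about stress, I would try the stressor first and run it next to the drug before swapping one for the other. Had I been asked whether acetylation needs catalysis, the drug alone wouldn't settle it, since it might disturb non-catalytic functions of S6K1 as well.

But the sheet asks only what the compound does. That answer holds whether the cause is lost catalysis, an altered form of the kinase or another target, so I need no stress arm.

These are my steps.

1. I'll seed matched PC3 cultures and keep them in complete medium.
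2. I'll start with 10 µM drug for 3 hours, adjusting if needed, and give controls the same amount of DMSO for the same time.
3. I'll harvest the pairs together and blot for phospho-S6, acetylated tubulin and total tubulin.
4. I'll confirm inhibition from the drop in phospho-S6. If I also probe Thr389, a darker band will be no reason to doubt the compound.
5. I'll divide acetylated by total tubulin, express each treated sample relative to its vehicle, and repeat with independent cultures.

I expect a decrease. Because it depends on dose and time, the caption needs to state both, along with the cell line and medium, and it will attribute the measured change to PF-4708671 treatment. The simple design is enough, so I'll seed the plates today.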